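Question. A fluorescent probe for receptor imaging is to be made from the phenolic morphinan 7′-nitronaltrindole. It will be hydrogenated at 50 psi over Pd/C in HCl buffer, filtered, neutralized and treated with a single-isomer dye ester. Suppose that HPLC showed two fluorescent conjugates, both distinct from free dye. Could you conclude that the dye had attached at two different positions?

Model answer. The inference assumes that an earlier reactive step delivered just one compound, which was never checked. Preparative conditions can modify extra sites, and the resulting variety is then blamed on whatever comes next. Proteins synthesized in lysate, for example, can arrive already phosphorylated by its enzymes, distorting a subsequent degradation assay.

Here the unchecked preparation is the hydrogenation. If it supplied two amines, perfectly selective labeling would give two conjugates. One would wrongly fault the coupling and waste material adjusting it.

The conclusion is therefore unsafe. Despite the reducing conditions, this reaction in HCl can give a monochlorinated amine, probably substituted on the phenol ring, by an unknown mechanism.

Use positive-ion LC-MS to decide. Positional isomers would share a mass, over-reduction would add 2 Da, and chlorination would add 33.96. In the crude amine, look beside the target at 430.21 for 464.17, accompanied by 466.17 at one-third its intensity. If it is present, remove it before labeling, or repeat the reduction from the free base with acetic acid replacing HCl.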